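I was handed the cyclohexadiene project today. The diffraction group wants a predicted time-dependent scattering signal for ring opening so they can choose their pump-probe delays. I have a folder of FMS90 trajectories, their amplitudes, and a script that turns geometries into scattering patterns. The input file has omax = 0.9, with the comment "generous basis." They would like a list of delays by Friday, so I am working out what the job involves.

My delays will inherit any error in the decay, so that 0.9 comes first. FMS90 uses omax to cap a back-propagated child's overlap with existing functions, but also as the minimum parent-child overlap at spawning. That "generous" value may have blocked useful spawns and made everything happen late. Dropping to 0.1 would risk blocking them as duplicates instead. I'll rerun the same initial conditions at 0.5, check that 0.4 and 0.6 give similar populations, and only then calculate scattering. I won't use the old timing as an upper error bound.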